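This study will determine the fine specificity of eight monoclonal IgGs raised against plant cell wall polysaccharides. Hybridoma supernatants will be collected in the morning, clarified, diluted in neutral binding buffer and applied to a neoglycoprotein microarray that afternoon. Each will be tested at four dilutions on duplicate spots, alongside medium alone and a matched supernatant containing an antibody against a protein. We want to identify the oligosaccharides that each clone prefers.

The profiles will be analyzed in the standard way. Handling can create false glycan binding when purified IgG is frozen without a stabilizer or exposed to acid during elution. Such samples need their quality judged on artifact-prone array spots, because size-exclusion traces can miss the damage. Here, the antibodies go from culture to slide on the same day, with neither freezing nor acid elution. No trehalose or extra BSA is needed for storage, and no freeze-stressed comparison will be run.

We will subtract local background, exclude spots with visible printing defects, and average the duplicates. Components that also give signal with medium alone or with the control supernatant will be flagged as nonspecific. A component will count as bound when its signal clearly exceeds both controls and declines as the sample is diluted.

Within each clone, we will rank the bound oligosaccharides across the dilution series and look for the structural features they share. Selective patterns will be reported as candidate specificities, and the leading ligands will be confirmed by ELISA.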